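When does "nothing detected" mislead us? Consider testing a tadpole's sight by whether it follows moving shapes. After a meal it often won't swim, probably from satiety, and good eyes earn a failing score because the test also requires movement.

Or consider tracking gut bacteria through mouse faeces. Plates can stay blank for weeks while the organisms live on inside. Why is unknown, but residence evidently doesn't guarantee detectable shedding. Both measurements put a second hurdle after the thing we care about.

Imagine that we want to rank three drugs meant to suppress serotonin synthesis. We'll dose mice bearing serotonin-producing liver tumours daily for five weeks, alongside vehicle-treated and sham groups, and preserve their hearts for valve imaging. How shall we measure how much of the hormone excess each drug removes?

A clinician would suggest the urinary metabolite 5-HIAA. But now metabolism is the second hurdle, as swimming and shedding were. In these mice, 5-HIAA can stay near sham values despite valve remodelling, possibly because glucuronidation takes the surplus. Our vehicle group would then show little excess to remove, and we could overlook a useful drug.

So measure serotonin itself. Experience varies among labs, and ranking drugs is a new use, so first compare both analytes in untreated tumour mice and shams. If serotonin separates them clearly, collect every animal's final 24-hour urine, quantify unconjugated serotonin, and rank the drugs by the fall in ln(serotonin/creatinine) relative to vehicle, checking it against right valve volume.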